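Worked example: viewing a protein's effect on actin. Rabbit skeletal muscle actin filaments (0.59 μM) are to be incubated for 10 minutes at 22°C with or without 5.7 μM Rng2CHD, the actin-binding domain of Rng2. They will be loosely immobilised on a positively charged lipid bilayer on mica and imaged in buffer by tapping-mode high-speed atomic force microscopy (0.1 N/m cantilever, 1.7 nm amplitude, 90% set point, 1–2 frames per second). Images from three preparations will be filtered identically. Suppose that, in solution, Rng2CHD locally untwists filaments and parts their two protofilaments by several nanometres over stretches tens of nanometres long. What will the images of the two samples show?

We start in the tube, where Rng2CHD is in roughly tenfold excess over actin and, by our supposition, opens stretches of filament. Some protein could dissociate if we rinse during mounting, so keeping it in the imaging buffer will help preserve those stretches.

Next the filaments land on the bilayer. Could its charge pull the strands apart? It would have to overcome contacts between many successive subunits, and loose attachment is unlikely to do that. The untreated filaments meet the same surface, so any such damage would show there too.

Then the tip arrives. Multiplying 0.1 N/m by the 0.17 nm amplitude reduction gives a rough force scale of 20 pN. Peak forces can be higher, but contacts are very brief, and actin normally tolerates such settings. Tip damage would tend to accumulate with scanning and end in breaks, whereas existing openings should appear in the first frame.

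Finally, we turn heights into images. The tip broadens each strand and may not reach the bottom of a narrow gap. Still, openings several nanometres wide and tens of nanometres long are within reach of a sharp tip, especially when the strands lie side by side.

We should see ordinary double helices in the control, with crossovers about every 36–37 nm. With Rng2CHD, we should see local stretches with lengthened or missing crossovers, where the filament widens or splits into two thinner, lower strands that rejoin. Some unfavourably oriented openings will be missed, but the difference will reflect the protein's action.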